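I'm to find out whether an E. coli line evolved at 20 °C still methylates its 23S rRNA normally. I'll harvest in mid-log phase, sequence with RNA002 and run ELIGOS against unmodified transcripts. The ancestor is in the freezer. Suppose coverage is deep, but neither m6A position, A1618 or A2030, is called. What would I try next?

I'd have two blanks with the same chemical label, and I'd be tempted to give them one explanation. But a detector can see one member of a class and overlook another. A blank only counts as evidence where an intact sample would have given a signal.

If I decided that both methyl groups were gone, I'd be claiming a loss at A1618 without evidence. If I decided that nanopores can't see m6A, I might throw away a real loss at A2030. With this workflow, wild type normally gives a call at A2030 and none at A1618. Nobody knows why, and labs don't all agree, so I need to check it here.

My next run is therefore the ancestor, processed identically. Any site that it also lacks goes down as undetermined. If it shows A2030, I'll compare error rates there. An evolved rate matching the unmodified transcript supports loss, an intermediate one suggests partial methylation, and an ancestral one points to a threshold artefact. For either of the first two, I'll sequence rlmJ and its promoter, then confirm A2030 by SELECT.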